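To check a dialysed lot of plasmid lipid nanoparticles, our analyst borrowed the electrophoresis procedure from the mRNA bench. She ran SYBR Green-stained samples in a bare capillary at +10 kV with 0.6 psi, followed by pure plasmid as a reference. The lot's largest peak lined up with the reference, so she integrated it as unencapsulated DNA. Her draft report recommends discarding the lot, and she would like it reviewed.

The matching time does not identify that peak. Dye apparently enters intact DNA particles, and under these conditions they arrive alongside naked plasmid. Her integral therefore counts packaged DNA as free and could condemn a good lot. The procedure's success with mRNA offers no assurance for this cargo.

The essential correction is to the separation itself. She should rinse for one minute with a dynamic neutral coating, omitting NaOH, to suppress electroosmosis. She should then run at −10 kV with the same forward pressure, which brings unpackaged DNA past the detector well before the particles.

Because the evidence behind this assignment is narrow, two controls are needed. A plasmid spike should increase the leading peak in proportion, and ten minutes in 10–50% propanol before staining should transfer particle signal into it.

Using a propanol level where release plateaus, she can obtain total DNA, with the intact sample supplying free DNA. Both need matrix-matched calibration and dilution correction before she calculates 100 × free / total. The lot should be held until then.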